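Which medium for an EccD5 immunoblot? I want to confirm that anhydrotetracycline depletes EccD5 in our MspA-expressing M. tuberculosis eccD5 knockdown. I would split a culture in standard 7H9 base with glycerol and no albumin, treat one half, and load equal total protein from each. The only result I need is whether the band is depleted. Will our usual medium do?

It will. Medium choice becomes a problem when you use this strain's growth to judge porin rescue. The zinc and copper in ordinary 7H9 each inhibit it even without repression, so that experiment calls for omitting both. You are asking only whether a protein is depleted, and anhydrotetracycline depletes EccD5 with or without those additions. Allow enough culture time to collect the material you need, run treated and untreated lysates together, and normalize the band to a loading control. Go ahead in standard 7H9.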